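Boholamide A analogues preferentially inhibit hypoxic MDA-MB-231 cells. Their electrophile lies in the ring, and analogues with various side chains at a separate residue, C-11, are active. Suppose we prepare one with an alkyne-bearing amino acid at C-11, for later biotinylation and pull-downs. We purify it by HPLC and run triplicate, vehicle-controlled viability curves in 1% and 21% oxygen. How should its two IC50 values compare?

Let's draw the ring, mark the electrophile, and put our alkyne at C-11. Could that handle spoil the activity or the selectivity? It would have to block target binding, distort the ring or sharply change uptake. But this position already tolerates various side chains, and an alkyne is small and uncharged. An unactivated terminal alkyne is also essentially unreactive towards the ring electrophile and free cellular thiols under culture conditions. We might shift potency a few-fold, but much of that shift should apply at both oxygen levels. The bulky biotin and the copper come later, so neither touches this assay.

Next we follow the compound through its handling. It meets HPLC solvent, perhaps with acid, then drying, DMSO, plastic and serum. A conjugated electrophile can degrade on concentration or react with thiols in the medium, and a greasy macrocycle can stick to plastic and albumin. However, the active analogues face the same hazards, and the alkyne adds little to them. Both plates also receive the same stock, so partial loss would raise both apparent IC50 values and largely preserve their ratio.

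Finally, we ask whether anything treats the two plates differently. Hypoxia changes growth and metabolism, which alters the signal from a viability reagent even without drug. Normalising each curve to vehicle at its own oxygen level removes that baseline difference. Plastic also releases dissolved oxygen, but that fades over hours and is minor in a typical exposure of two or three days.

So we expect the IC50 to be clearly lower at 1% oxygen than at 21%, probably by a factor broadly similar to that of the other C-11 analogues. The exact ratio will come from the curves, but the alkyne compound should remain hypoxia-selective and be a reasonable probe to take forward.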